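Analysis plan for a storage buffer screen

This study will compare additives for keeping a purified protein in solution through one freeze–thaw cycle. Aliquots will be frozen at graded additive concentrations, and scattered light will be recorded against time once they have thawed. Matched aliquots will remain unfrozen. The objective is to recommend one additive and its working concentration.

The primary outcome will be the sedimented fraction, 1 − A/A₀, where A is protein absorbance after centrifugation and A₀ is the never-frozen value. We will select the lowest dose giving zero loss within measurement error. Sugars, polyols and cyclodextrin will span well below 1 mM to tens or hundreds of millimolar, while polysorbates will remain submillimolar.

Scattering will indicate aggregate growth only, because protein precipitated before recording can yield an unchanging signal. Where rankings disagree, sedimentation will govern. Any condition lacking that measurement will be reported as having unknown recovery, regardless of dose.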